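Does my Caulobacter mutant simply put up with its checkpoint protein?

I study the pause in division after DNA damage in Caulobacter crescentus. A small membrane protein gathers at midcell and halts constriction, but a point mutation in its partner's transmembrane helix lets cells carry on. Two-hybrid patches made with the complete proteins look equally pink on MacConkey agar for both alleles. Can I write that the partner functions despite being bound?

You cannot say that yet, because whole proteins can give unchanged colour even when recruitment in the native cell is gone. Make the mutation the sole copy at its own locus, then score how often tagged checkpoint protein coincides with a separate ring marker. Check that the fusion is intact and as plentiful as in wild type. Also redo the patches with just the portion sufficient for midcell localization, provided a stable one exists. Empty rings and weaker fragment binding favour failed recruitment. Continued recruitment would make tolerance worth testing.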